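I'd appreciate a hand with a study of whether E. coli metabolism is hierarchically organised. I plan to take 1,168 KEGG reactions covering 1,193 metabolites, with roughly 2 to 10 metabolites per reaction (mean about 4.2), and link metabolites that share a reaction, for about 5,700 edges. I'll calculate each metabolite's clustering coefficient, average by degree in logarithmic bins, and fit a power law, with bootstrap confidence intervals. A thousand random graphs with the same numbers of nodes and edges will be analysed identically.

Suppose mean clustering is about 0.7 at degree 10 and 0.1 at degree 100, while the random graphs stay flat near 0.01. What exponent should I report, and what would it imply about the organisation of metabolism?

I'll start with the arithmetic. Clustering falls sevenfold over a tenfold rise in degree, so the slope is log(0.1/0.7)/log(10), or about −0.85. That is close to the −1 associated with hierarchical networks, but I need to ask what else would produce it.

Linking all the participants in a reaction turns it into a clique. If a metabolite takes part in several otherwise unconnected reactions of size m, its degree k grows with their number, while its neighbours link only within each reaction. Its clustering is then (m − 2)/(k − 1). So I get a slope near −1 with no hierarchy at all. With four or five metabolites per reaction, this gives roughly 0.2–0.3 at degree 10 and 0.02–0.03 at degree 100. That already supplies the shape and a substantial part of the height.

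Could the remaining height indicate hierarchy? Possibly, but larger reactions contribute disproportionately many triangles, and currency metabolites such as water, ATP and NADH link many neighbours across reactions. Both raise clustering even with random reaction membership, so they could plausibly close much of the gap. The proposed random graphs contain neither cliques nor hubs. Their flat 0.01 is just the edge density, about 0.008, and beating it tells me nothing about hierarchy.

I would report C(k) proportional to roughly k^−0.85 as a descriptive fit, without claiming that it shows hierarchical organisation. The likeliest explanation is largely the way the graph was built. I'd shuffle the metabolite–reaction memberships, preserving each reaction's size and each metabolite's number of reactions, then project and fit each shuffled network identically. I expect those networks to show a similar decline. I'd also repeat the comparison without currency metabolites. Only a clear departure from that null would suggest additional organisation, and calling it hierarchy would still require evidence of modules nested within modules.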